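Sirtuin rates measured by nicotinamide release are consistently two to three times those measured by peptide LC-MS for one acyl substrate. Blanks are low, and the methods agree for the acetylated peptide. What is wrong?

Possibly nothing. My first suspect is real NAD+ cleavage without deacylation, followed by LC-MS quantitation of that substrate. Agreement on the acetyl peptide largely clears the nicotinamide assay, but does not establish one to one coupling for other acyl groups.

1. The acyl group may uncouple the reaction. Nicotinamide leaves first, so NAD+ can be hydrolysed while the peptide stays acylated. Blanks stay low because this needs both enzyme and peptide. Both assays would then be right, but measuring different steps. Sirt4 with hydroxymethylglutaryl (HMG) peptide can give a gap this size, while other enzyme and substrate pairs need their own test.

2. The acyl and free peptides may ionise differently. If you calculate conversion from their peak ratio, a stronger substrate signal makes the rate look low. Inject an equimolar mixture to check, then use separate standard curves in quenched reaction buffer, ideally with a labelled internal standard.

3. Peptide may be lost before injection, especially if a hydrophobic substrate aggregates or precipitates with the enzyme. Spike known product and substrate in before workup. If recovery is poor, use low-binding tubes and quench into 30 to 50% acetonitrile with 1% formic acid.

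One time course should separate these. Split each sample and measure nicotinamide, product and remaining substrate against standards, going to about 30% conversion so that depletion is measurable. If the gap vanishes, it was calibration. If total peptide falls, look for losses or an adduct. If peptide balances but nicotinamide remains in excess, report LC-MS rates as deacylation and give the coupling fraction (product divided by blank-corrected nicotinamide) separately. If that fraction holds across times and substrate concentrations, multiply this pair's nicotinamide rates by it before comparing substrates.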